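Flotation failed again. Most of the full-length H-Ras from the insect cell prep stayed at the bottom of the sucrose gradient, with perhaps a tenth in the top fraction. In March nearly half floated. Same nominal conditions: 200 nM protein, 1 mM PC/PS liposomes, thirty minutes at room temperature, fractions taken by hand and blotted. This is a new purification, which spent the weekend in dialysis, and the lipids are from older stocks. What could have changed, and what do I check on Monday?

I suspect the new protein carries less lipid. A weekend in dialysis can remove H-Ras's palmitates, especially with DTT or pH around 8, and farnesyl alone binds weakly. The prep may also have started with less processed protein, or had its C-terminus clipped. Next comes aggregation as detergent dialysed away, with old lipids third.

On Monday, spin an aliquot at 100,000 g for 30 minutes without liposomes. If Ras pellets, it has aggregated. Run a Triton X-114 partition too, where unprocessed or clipped Ras stays aqueous. Farnesylated Ras can enter the detergent phase without palmitate, so check that by intact mass or acyl-RAC with and without hydroxylamine.

Meanwhile, float the new prep with old and fresh lipids, alongside March protein if any remains. Include a trace of fluorescent lipid to confirm that the liposomes rise and you're collecting them. If fresh lipids rescue it, just replace the stocks.

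If the protein is at fault, repurify from the membrane fraction with protease inhibitors, at pH 7 to 7.4 with about 0.5 mM TCEP, magnesium and GDP. Swap dialysis for a desalting column and freeze the same day, keeping detergent present until you dilute into liposomes.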